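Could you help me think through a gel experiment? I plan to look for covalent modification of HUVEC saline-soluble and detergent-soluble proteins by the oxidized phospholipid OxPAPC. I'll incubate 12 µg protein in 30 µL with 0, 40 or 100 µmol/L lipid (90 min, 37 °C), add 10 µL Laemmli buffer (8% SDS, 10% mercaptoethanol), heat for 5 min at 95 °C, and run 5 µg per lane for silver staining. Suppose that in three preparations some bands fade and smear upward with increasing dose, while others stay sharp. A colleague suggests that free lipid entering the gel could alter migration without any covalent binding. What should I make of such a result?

Your colleague's idea is worth putting numbers on, because enough lipid can compete for SDS and distort a lane. At your top dose, each tube holds 3 nmol of OxPAPC, roughly 2.4 µg, and receives 800 µg of SDS. Each lane therefore gets about 1 µg of lipid with over 300 µg of SDS, a molar excess of detergent approaching a thousandfold. The lipid would need to be a substantial fraction of the detergent to deprive proteins of their SDS coat. After heating, it should be dispersed in mixed micelles that run near the dye front. It might disturb the smallest polypeptides there, but it is very unlikely to smear selected bands higher up.

Covalent chemistry fits much better. OxPAPC contains aldehydes and other electrophiles that react with lysine and cysteine, and you have roughly ten lipid molecules per protein molecule, assuming an average of 50 kDa, although only some will be reactive. Each adduct adds less than 1 kDa, so variable numbers of adducts would broaden a band upward, while large shifts would suggest cross-linking.

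Fading alone is weaker evidence, since modification can change silver staining, and a small or reversible adduct may leave a band looking untouched. That limits how far you can rank proteins by reactivity, but it would not explain new material appearing above the original bands.

I would read a reproducible, dose-dependent upward smear as good evidence that OxPAPC covalently modifies a subset of these proteins, possibly with some cross-linking. Free lipid is not a credible explanation at this loading, so go ahead as planned. To show your colleague directly, include a lane with 100 µmol/L lipid added after the Laemmli buffer, just before heating, which I expect to resemble the untreated lane. Identifying the adducts themselves would take mass spectrometry.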